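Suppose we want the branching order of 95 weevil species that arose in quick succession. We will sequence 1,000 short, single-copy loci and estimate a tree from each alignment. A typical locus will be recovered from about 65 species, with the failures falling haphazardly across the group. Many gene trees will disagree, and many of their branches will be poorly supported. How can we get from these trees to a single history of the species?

Begin with the way the disagreement arises. When speciation events come close together, gene lineages can pass through an ancestral population without coalescing. For four species separated by an internal branch of t coalescent units, a true gene tree matches the unrooted species tree with probability 1 − (2/3)exp(−t). Each alternative has probability (1/3)exp(−t). The matching arrangement is therefore the most probable, which suggests seeking the species tree that agrees with the most four-species subtrees, or quartets. Each gene votes on the quartets it contains.

Short alignments add estimation error, and a plain count treats a doubtful quartet like a secure one. Hybrid weighted ASTRAL instead gives the quartet ab|cd the weight

w = [1 − ∏(1 − r)] × exp(−L).

Here the product runs over the supports r on the path separating the two pairs, and L is the distance from a to b plus that from c to d. Weak support and long branches both reduce the vote.

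An aBayes support s compares three arrangements, so 1/3 means no preference. Mapping 1/3 to zero and leaving 1 unchanged gives r = (3s − 1)/2.

This algebra does not tell us how much missing data the program tolerates. In simulations, it outperforms unweighted ASTRAL-III at 20–60% random absence and drops behind at 80%, for reasons not yet identified. Scattered gaps that extensive call for Asteroid and unweighted ASTER beside ASTRAL-III, itself fallible on extremely sparse data. Our weevil loci lack 30 of 95 species, or about 32%, which is well within the range where the weighted program leads.

We therefore retain weak branches, compute aBayes supports in IQ-TREE, and gather the annotated trees into one file. We leave the rescaling entirely to this command:

`astral-hybrid -x 1 -n 0.333 -i genes.tre -o species.tre`

Its output is the weevil phylogeny to report.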